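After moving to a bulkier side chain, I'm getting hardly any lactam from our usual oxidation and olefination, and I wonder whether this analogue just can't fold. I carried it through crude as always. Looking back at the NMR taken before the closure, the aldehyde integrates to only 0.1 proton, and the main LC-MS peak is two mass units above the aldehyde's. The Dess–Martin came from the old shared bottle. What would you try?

I'd fix the oxidation first, because this analogue hasn't had a fair chance to fold. An aldehyde integral of 0.1 and a main peak two mass units higher indicate mostly unreacted alcohol. A hydrate or cyclic hemiaminal could lower the integral, but neither explains that mass. The old Dess–Martin has probably hydrolysed, with slower oxidation of the bulkier substrate the second possibility.

1. Oxidize a few milligrams of your alcohol with fresh reagent, and test the old bottle on benzyl alcohol or your usual substrate alongside. This separates a bad bottle from a difficult alcohol within a couple of hours.
2. For the preparative run, use 1.5 equivalents in dichloromethane at about 0.05 M, going from 0 °C to room temperature over one to two hours. Include about 5 equivalents of sodium bicarbonate if you have acid-sensitive groups.
3. If it stalls, add another 0.5 to 1 equivalent of oxidant. About one equivalent of water can also accelerate it. Failing that, try 2 to 3 equivalents of IBX in DMSO, which is particularly useful for poorly soluble peptides.
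4. Quench with aqueous thiosulfate and bicarbonate, extract, dry well and concentrate without heating. Keep carrying it through crude, since peptide aldehydes can epimerize on silica.
5. Before the closure, confirm that the alcohol is gone and the aldehyde integrates to near one proton, then cyclize the same day under your usual conditions. Use acetonitrile for the LC-MS sample, as methanol forms hemiacetals.

Only if good aldehyde still fails while your usual substrate closes would I blame folding. If aldehyde persists, try warming to about 40 °C. If dimer forms, add it slowly at higher dilution. After that, consider a 2,4-dimethoxybenzyl (Dmb) group on an amide remote from the aldehyde to encourage a turn. If yours is a syringolin-type phosphonate closure, put it on the lysine ε-nitrogen by reductive amination before phosphonoacetylation. On the central amide beside the aldehyde it can prevent closure altogether, probably through crowding.

Don't discard the failed mixtures, because much of your alcohol may be recoverable for reoxidation.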